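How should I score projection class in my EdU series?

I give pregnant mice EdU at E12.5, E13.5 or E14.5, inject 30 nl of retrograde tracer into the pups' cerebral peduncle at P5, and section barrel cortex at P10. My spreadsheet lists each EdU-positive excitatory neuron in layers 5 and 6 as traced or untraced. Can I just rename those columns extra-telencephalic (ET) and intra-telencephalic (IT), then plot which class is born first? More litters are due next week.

Renaming them could give you the birth order backwards. Such a small peduncle injection mainly labels E13.5-born neurons and misses nearly all those born at E12.5. That early cohort lacks callosal labeling too, yet your spreadsheet would turn it into a first wave of IT neurons.

In the new litters, label IT cells directly. While immature, they broadly send axons into the corpus callosum, so fill that tract at P5, before major pruning. Use 0.5% fluorescent cholera toxin B at 1.0 and 1.4 mm behind bregma, 0.5 mm lateral. Spread about 460 nl per site over depths of 1.05–1.35 mm, no faster than 9 nl per second. Confirm confinement in pilots after two hours.

At P10, count the opposite hemisphere, keeping brains with most upper-layer neurons and roughly 30% of layers 5B and 6 labeled. For each layer and birth date, divide traced EdU-positive excitatory neurons by all EdU-positive excitatory neurons to get the IT fraction.

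Deep-layer labeling may be incomplete, so report cells missed by both routes separately and stain them for TLE4.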